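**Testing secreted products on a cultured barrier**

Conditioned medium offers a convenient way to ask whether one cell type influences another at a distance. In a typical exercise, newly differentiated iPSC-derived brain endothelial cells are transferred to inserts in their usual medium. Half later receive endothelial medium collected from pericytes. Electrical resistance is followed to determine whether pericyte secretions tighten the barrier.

The answer depends chiefly on how the controls were plated. Without ROCK inhibitor, even unfrozen cells may reach only half their attainable resistance. Conditioned medium can repair this deficit, so a simple comparison confuses recovery with induction. Confluence and normal junction staining do not exclude the deficit.

Divide one cell suspension and seed collagen IV/fibronectin-coated inserts with or without 10 µM Y-27632. After 24 hours, withdraw the drug from both compartments and give each group either conditioned or unconditioned endothelial medium. Avoid pericyte growth medium, which does not sustain the barrier. Measure daily for seven days, subtracting the blank resistance and multiplying by membrane area. Use duplicate inserts from three or more differentiations.

Secretions that only lift untreated cells to the level of the inhibitor-treated control have rescued plating stress. Further tightening requires a rise above that control while it remains high and stable. This behavior has been characterized in little donor material, so retain all four groups when adopting a new line.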